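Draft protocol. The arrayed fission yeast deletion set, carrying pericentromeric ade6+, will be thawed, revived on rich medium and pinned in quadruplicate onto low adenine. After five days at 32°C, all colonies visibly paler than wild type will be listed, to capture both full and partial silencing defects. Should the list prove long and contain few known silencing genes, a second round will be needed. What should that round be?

Comments. The draft accepts any slight departure in a trait with many inputs. Under such a rule, minor disturbances to the other inputs can swamp the wanted cases, and they return each time the measurement is repeated.

The trait here is redness, and the surplus probably comes from deletions that change pigmentation but not silencing. Rescoring would retain those, while keeping only whites would sacrifice partial defects.

Switch the second round to growth without adenine. Although support is limited, intermediate growth is some four times richer in recognised silencing genes than intermediate colour, with little difference between the strong classes.

1. Pin the entire set onto adenine-free PMG with other required supplements, including wild type, clr4Δ and sir2Δ.
2. Incubate at 32°C for about five days, until sir2Δ is clearly larger than wild type.
3. Score size as 1 (strong), 2 (intermediate), 3 (slightly above wild type) or 4 (wild type).
4. Check that known genes, including mild ones, fall in classes 1 and 2, extending the cutoff if they continue into 3.
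5. Shortlist both top classes entirely, without filtering or topping up by colour.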